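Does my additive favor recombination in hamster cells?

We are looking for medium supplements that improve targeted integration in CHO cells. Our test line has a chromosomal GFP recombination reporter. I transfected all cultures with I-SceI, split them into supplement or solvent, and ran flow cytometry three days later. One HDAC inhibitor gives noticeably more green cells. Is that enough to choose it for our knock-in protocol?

Test the supplement and solvent on reporter cells lacking I-SceI first, keeping the concentration and three-day exposure. Some drugs can increase reporter fluorescence without the nuclease, which could mimic improved recombination or hide a decrease. Whether yours does needs measuring, and transfection normalization won't tell you. Unchanged background supports your current interpretation. If the rise is appreciable beside the nuclease-induced signal, repeat the measurement with linearized, non-replicating reporters, dividing cut-plasmid signal by intact-plasmid signal for each treatment. Plasmids lack native chromatin, so confirm any benefit at your knock-in locus.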